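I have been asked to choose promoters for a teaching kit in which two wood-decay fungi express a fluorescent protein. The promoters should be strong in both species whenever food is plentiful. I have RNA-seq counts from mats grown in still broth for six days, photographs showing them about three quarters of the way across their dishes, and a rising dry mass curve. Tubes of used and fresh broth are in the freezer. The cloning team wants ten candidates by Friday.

Most people would rank genes by expression and take the ten that score best in both fungi. That ranking only serves the kit if these mats were well fed, and I cannot yet say that they were. Coverage is (colony diameter / dish diameter)², so they covered about 56% of the surface. Half the free amino acids can disappear by 20% coverage, and biomass goes on increasing after the rest is gone. I could end up recommending promoters switched on by hunger. Agreement between species would not exclude that, and leftover sugar would not either.

The frozen broth therefore comes first. I will filter out hyphae, precipitate protein, and measure free amino acids and ammonium on an amino acid analyzer. Ninhydrin against glycine would be cheaper, but it counts ammonium too. For each dish, I will divide the spent concentration by that of fresh broth from the same batch. Before looking, I will set 40–70% remaining as my window. That is an untested convention, and half-depleted cultures are not proven to be unaffected.

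If the cultures fall below it, the shortlist must wait for new ones. I will fix the broth batch and depth, keep an uninoculated reference, and sample each fungus from about 10% to 80% coverage. The 20% figure belongs to oomycetes in shallow rye broth, so it is only my starting guess, and I will follow another nutrient if that runs out first. For each fungus, I will schedule collection at a size that leaves about half or more of the amino acids, pooling small mats for RNA.

Because inoculum vigor shifts the timing, I will freeze and assay broth from every dish and reject depleted cultures before sequencing. Once residual concentrations are similar between species, I can rank the genes and send the cloning team those concentrations along with the candidates.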